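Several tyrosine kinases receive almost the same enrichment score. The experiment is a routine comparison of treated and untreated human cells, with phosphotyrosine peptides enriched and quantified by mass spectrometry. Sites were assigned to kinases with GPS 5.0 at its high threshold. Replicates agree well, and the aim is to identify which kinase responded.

Different kinase models can give their best scores to the same sites, possibly because those sites are well studied. Strict cutoffs then retain mainly shared substrates. For GPS 5.0 tyrosine kinases, tightening increases overlap, even between distant relatives.

Rebuild the sets across known human phosphotyrosines at false-positive rates of 15%, 9% and 4%. For each kinase pair, divide shared sites by sites in either set. Choose the cutoff with acceptable coverage that leaves the fewest kinases reaching about 0.5, starting from 15%. Report kinases that still overlap together, and check other predictors and kinase classes separately.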